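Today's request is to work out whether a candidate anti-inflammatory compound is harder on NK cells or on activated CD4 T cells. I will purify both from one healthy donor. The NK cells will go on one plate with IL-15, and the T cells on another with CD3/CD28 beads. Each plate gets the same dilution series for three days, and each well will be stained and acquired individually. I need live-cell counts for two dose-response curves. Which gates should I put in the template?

The two cell types are on separate plates, and they stay apart through staining and acquisition. That is the detail that decides my NK gate.

The donor, the beads and the three days all resemble the setting in which CD3 exclusion goes wrong. When NK cells are cultured in contact with activated CD4 T cells, a fraction pick up CD3 from them and many stain dimly for CD4, so the usual gate throws real NK cells away. My NK cells will share neither a well nor medium with the activated T cells. They are simply NK cells cultured alone, for which conventional gating is valid, and a fall in their count will not be an artefact of borrowed CD3.

I can therefore use the ordinary template. On the NK plate I will count live CD3−CD56+ singlets, and on the T-cell plate I will count live CD3+CD4+ singlets. I will express each count as a percentage of that plate's vehicle control, fit the two curves, and compare the concentrations that halve the number of live cells.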